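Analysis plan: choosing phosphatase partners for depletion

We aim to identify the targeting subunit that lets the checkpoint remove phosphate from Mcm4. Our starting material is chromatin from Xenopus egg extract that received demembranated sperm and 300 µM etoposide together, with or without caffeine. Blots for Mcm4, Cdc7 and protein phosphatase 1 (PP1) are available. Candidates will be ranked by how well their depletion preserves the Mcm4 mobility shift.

The assay must change before candidates are ranked. Etoposide present during sperm decondensation traps topoisomerase II, stunts nuclei and lowers chromatin-bound Cdc7 independently of the checkpoint. Cdc7 normally outpaces PP1, so caffeine-reversible loss of the shift probably requires both this shortage and checkpoint-driven dephosphorylation. A depletion could therefore score simply by altering Cdc7 recruitment.

1. We will incubate sperm at 23 °C, confirm nuclear formation, and add etoposide at about 30 minutes, verifying checkpoint activation separately.
2. Because other laboratories report mixed results, we will check additions at 0, 15 and 30 minutes, with and without 5 mM caffeine. Nuclear size, topoisomerase II, Cdc7, PP1 and Mcm4 will be compared at matched times after sperm addition.
3. We will split each Mcm4 band into equal upper and lower halves and calculate 100 × upper signal / total signal.

Late etoposide will probably leave little loss for a depletion to reverse. Ranking will therefore use 100 µM aphidicolin with partial Cdc7 inhibition, titrated around 0.75 µM PHA-767491. This should expose caffeine-reversible dephosphorylation while preserving assembly.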